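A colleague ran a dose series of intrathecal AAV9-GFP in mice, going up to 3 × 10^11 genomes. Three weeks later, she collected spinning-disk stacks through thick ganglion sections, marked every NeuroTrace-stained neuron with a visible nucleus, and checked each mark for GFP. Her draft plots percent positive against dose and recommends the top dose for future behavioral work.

The recommendation is premature. High doses can leave intensely green neurons without NeuroTrace staining and replace others with satellite cell nodules, and her marks would capture neither. She should revisit unsaturated stacks for unmarked, nucleated, neuron-shaped GFP-positive cells, add their number to both numerator and denominator, and plot the original and revised percentages together. That adjustment is unvalidated and could prove minor. More important for behavioral work, she should score adjacent hematoxylin and eosin sections blind for mononuclear cells and nodules at every dose. Any dose with lesions yields a percentage of surviving neurons only.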